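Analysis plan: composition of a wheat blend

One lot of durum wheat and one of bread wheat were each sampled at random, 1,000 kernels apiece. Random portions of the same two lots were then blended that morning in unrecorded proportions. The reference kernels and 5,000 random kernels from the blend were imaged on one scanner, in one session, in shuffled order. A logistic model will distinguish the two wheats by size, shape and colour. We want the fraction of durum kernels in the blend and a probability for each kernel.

The blend's measurements arise as a mixture of two distributions, one for each wheat, weighted by the unknown durum fraction π. Expectation-maximisation (EM) estimates that weight, provided each wheat looks the same in the blend as in the reference set.

That condition fails when references come from another source or instrument. EM then mistakes small differences for a change in composition, and the fraction has to be measured by confirmed identification. Here, reference and blended kernels are random draws from the same lots, scanned together. Only the proportions differ, so we will use EM without further identification.

1. We will fit the model to 700 reference kernels of each wheat, giving a training fraction t = 0.5.

2. We will check discrimination and calibration on the remaining 600, since EM needs calibrated probabilities. If necessary, we will refit the intercept and slope on logit(p), where p is the predicted durum probability and logit(x) = ln[x/(1 − x)].

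3. We will calculate p for every imaged blend kernel and start with π = 0.5.

4. We will calculate adjusted probabilities q from logit(q) = logit(p) + logit(π) − logit(t), and replace π with the mean of q. We will repeat this, always using the same p, until π changes by less than 0.000001. Simply averaging p would leave the estimate too near one half.

5. We will resample both reference groups and the blend kernels 1,000 times, repeating the fitting, calibration and iteration. The 2.5th and 97.5th percentiles will form the 95% interval. Bootstrapping is suitable because there is no difference in source for it to overlook.

6. We will report π as a fraction by kernel count, with its interval and each kernel's final q. Kernels with q above 0.5 will be labelled durum, as the two kinds of mistake matter equally.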